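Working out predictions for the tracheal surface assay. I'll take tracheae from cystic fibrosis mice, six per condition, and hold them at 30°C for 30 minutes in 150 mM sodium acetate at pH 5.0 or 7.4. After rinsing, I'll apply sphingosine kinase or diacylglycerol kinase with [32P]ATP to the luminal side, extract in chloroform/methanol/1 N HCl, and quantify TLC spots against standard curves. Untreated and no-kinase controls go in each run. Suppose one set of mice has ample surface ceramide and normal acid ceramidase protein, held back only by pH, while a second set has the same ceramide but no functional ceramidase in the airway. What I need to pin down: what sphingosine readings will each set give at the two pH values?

Two routes could turn ceramide into sphingosine during the incubation, and their rates differ enormously. Chemical cleavage of its amide bond normally takes roughly molar acid, heat and hours. At pH 5.0, the proton concentration is about 100,000 times lower, and the exposure is only 30 minutes at 30°C. Even if converting 1% of the ceramide gave a visible rise, uncatalysed conversion should fall orders of magnitude short. The HCl extraction comes after labelling, so any sphingosine released then would be invisible.

Acid ceramidase, by comparison, works best around pH 4.5 to 5 and poorly at 7.4. Working at 30°C should slow it by roughly twofold at most, leaving time to act on the ample substrate. Acetate carryover could inhibit the kinase, but a roughly hundredfold rinse leaves only 1.5 mM, which ordinary assay buffer readily handles.

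The first set should therefore give clearly increased sphingosine at pH 5.0 and remain near its low untreated level at pH 7.4. The second should stay low at both values, with no acid-induced rise, although its baseline need not be zero. Ceramide should fall only in the first set at pH 5.0, perhaps by a small fraction if the pool is large.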